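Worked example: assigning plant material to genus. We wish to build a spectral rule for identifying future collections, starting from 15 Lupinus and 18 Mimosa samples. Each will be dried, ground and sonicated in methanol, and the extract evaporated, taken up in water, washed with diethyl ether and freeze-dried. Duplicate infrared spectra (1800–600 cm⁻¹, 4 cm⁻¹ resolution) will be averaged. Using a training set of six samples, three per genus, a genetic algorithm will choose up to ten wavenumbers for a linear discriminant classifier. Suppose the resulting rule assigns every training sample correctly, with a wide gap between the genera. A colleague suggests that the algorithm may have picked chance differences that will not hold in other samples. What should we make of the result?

We can size up the suggestion by asking how easily six samples would separate if the genera did not differ at all.

At one uninformative wavenumber, there are 20 equally likely ways to place three Lupinus samples among six ranked values. Two of these put all three at one end, so the chance of perfect separation is one in ten. Our spectra span 1200 cm⁻¹ at 4 cm⁻¹ resolution, giving roughly 300 resolved positions. Neighbouring positions are correlated, but even 30 independent features would supply about three perfect separators by chance.

The classifier has more freedom still. Five variables are generally enough for a linear rule to fit any labelling of six points exactly, and we allow ten. The genetic algorithm then searches for combinations that score best, so a wide gap is also expected without any real difference. Averaging duplicates reduces instrument noise but adds no independent plants.

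The genera may well differ in their extractable compounds, but the training result would look much the same either way. We could demonstrate this by repeating the whole selection on the nine other ways of dividing the six samples into two trios. These meaningless groupings would very probably separate perfectly too.

Fortunately, 27 samples remain unused, comprising 12 Lupinus and 15 Mimosa. We should freeze the rule, apply it once to these, and report accuracy for each genus, remembering that always guessing Mimosa scores 56%. If it performs poorly, we should build a simpler model from all 33 samples, repeat wavenumber selection inside every cross-validation fold, and confirm it on fresh collections.

The colleague is right. Perfect separation of these six samples is essentially no evidence that the rule works, and it should not be used for identification until it succeeds on samples that played no part in building it.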